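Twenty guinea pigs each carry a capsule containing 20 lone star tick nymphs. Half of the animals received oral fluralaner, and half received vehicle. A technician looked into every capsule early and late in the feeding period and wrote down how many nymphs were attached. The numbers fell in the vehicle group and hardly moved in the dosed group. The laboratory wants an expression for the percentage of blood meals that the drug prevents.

An attached count includes only the ticks that the observer can see, and it includes them whether they are alive or dead.

Between two inspections, let R ticks drop off replete, F leave unfed, and L attach late. Let U₁ and U₂ be the attached ticks overlooked at each inspection. The observed decline is then:

D = R + F − L − (U₁ − U₂).

We want R, but D equals R only if the other terms cancel. A hidden tick that feeds and leaves adds equally to R and U₁, so it never registers. On dosed animals, dead ticks hold the count steady, and a few late or newly visible ticks can cancel every departure. D can therefore be zero while meals are being completed, which inflates efficacy. Since the other terms are unknown, R must be measured directly.

1. Infest dosed and concurrent control animals equally, and cage each separately on wire over water.
2. Search the water twice daily from infestation until no live ticks are feeding. Record replete and flat ticks separately, and confirm that every control yields replete ticks.
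3. Let C and T be the mean replete ticks per control and dosed animal. The drug prevents C − T of the C expected meals, so efficacy is 100 × (C − T) / C.
4. Keep the fed ticks through molting, and repeat the calculation with adults per animal.
5. Treat animals as the replicates, report how many yielded fed ticks, and measure plasma drug in each dosed animal. One underdosed guinea pig can supply all of T.
6. Compare the fraction of applied ticks accounted for in each group, because unequal losses distort the ratio.

Evidence on the size of the bias is thin and concerns larvae. Nymphs are easier to see, so record both D and R to learn the gap in your system. The existing counts alone cannot give an efficacy.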